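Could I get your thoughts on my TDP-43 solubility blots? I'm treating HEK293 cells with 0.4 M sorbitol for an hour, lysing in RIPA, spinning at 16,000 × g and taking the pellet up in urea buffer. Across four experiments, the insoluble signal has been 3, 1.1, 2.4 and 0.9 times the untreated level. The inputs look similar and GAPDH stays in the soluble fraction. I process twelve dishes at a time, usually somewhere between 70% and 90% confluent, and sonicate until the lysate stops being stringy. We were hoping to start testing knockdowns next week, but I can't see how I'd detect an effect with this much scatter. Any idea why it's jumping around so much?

I'd suspect sonication first. Stopping by eye gives each sample a different dose, which can resolubilize TDP-43 or leave it trapped in DNA.

- Fix the volume and pulses, or use Benzonase (about 100 U/ml, 2 mM magnesium, no EDTA, 30 minutes). Wash pellets once in RIPA.
- Timing may also drift across twelve dishes, and the response reverses once sorbitol is removed. Stagger treatments, keep sorbitol in the rinse and lyse immediately.
- Density can affect the response, so seed counted cells.

To find the source, split pooled treated and untreated lysates into triplicates before shearing. Scatter implicates extraction or blotting, while agreement points to the cultures or timing.

Report percent insoluble, since a faint untreated band makes fold changes unstable, and start knockdowns once three runs agree.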